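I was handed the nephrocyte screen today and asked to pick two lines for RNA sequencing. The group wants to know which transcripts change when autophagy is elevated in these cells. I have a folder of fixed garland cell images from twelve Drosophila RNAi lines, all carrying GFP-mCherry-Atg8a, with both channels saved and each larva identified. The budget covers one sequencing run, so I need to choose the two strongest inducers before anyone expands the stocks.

Everything downstream depends on which end of the ranking I choose. My instinct is to take the brightest, spottiest lines, but that could spend the budget on cells with blocked autophagy. Garland cells are highly degradative and probably use up the reporter as autophagy rises, without showing large vesicles to count. The red signal is too irregular to rescue the analysis with a ratio. I therefore need whole-cell GFP, and I want the dim lines.

I'll start with the records. Were the driver, temperature and number of UAS constructs identical? Otherwise, a faint line might just make less reporter.

I also need a neutral control, Tor RNAi and Atg5 RNAi imaged with the candidates, and ideally Tsc1 RNAi too. Shared settings must hold the weakest control above background and the strongest below saturation. If the folder lacks that, I'll collect new images.

For each cell, I'll trace the boundary at the middle plane and take mean GFP less background, without picking out puncta. I'll average the three brightest representative cells from every larva and compute:

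Relative GFP = that larva's average / mean of neutral control larvae.

Each line gets compared with the control using larvae as my sample size. Five to ten apiece is a reasonable start, though my control effects should settle the number.

I can't take the direction on trust, because the method has little validation and mixed results across labs. Tor must come out low, and Atg5 and Tsc1 high. If they don't, I won't select on this score.

If they do, I'll shortlist the lines furthest below one, remembering that half the GFP doesn't mean twice the degradation rate. A translation defect or enlarged cells could fool me too. Before committing to sequencing, I want unchanged plain GFP, recovery of signal with Atg5 co-knockdown, and autophagic vesicles in electron micrographs.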